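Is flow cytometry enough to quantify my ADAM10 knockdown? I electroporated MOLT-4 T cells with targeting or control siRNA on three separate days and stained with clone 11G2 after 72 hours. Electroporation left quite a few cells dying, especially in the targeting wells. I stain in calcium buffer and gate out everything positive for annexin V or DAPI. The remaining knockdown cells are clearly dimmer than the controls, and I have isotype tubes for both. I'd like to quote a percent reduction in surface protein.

Go ahead and calculate the knockdown from your background-subtracted 11G2 medians. The time to distrust this clone is when you compare cells that differ in phosphatidylserine exposure. Apoptotic T cells can look almost negative, probably because the exposed lipid tucks the epitope against the membrane, and that could imitate a knockdown. Your annexin V gate already removes those cells from both samples, so the unequal death in your wells does not create that problem.

Apply the same singlet, DAPI-negative and annexin V-negative gates throughout, and compare samples acquired on the same day at the same settings. Subtract each sample's isotype median from its 11G2 median. Then calculate percent reduction = 100 × (1 − corrected knockdown median / corrected control median).

Do this separately for each electroporation, and show all three values with their mean and standard deviation. Include a histogram overlay so readers can see whether the whole population shifted. You can report the number as the reduction in surface ADAM10 on viable cells without adding a second antibody.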